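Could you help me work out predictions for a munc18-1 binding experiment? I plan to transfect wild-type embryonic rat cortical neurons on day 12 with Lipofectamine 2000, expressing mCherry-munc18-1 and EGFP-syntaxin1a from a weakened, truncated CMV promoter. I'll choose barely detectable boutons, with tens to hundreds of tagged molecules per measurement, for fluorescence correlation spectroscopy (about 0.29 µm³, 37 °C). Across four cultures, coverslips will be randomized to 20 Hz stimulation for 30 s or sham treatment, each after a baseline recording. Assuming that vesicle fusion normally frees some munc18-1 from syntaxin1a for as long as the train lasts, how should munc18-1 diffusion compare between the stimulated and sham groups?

Fluorescence correlation spectroscopy measures how long molecules take to cross the detection volume. Munc18-1 bound to syntaxin1a moves at the slow pace of a membrane protein, whereas free munc18-1 diffuses through the cytosol roughly ten or more times faster. The correlation curve therefore reflects the balance between the two pools.

Both proteins belong to the release machinery, so extra tagged copies could disturb the fusion you want to study. That would require them to be a substantial share of the total, however. A bouton contains roughly thousands of native copies or more of each, and you are adding tens to hundreds in wild-type neurons that retain their own supply. At that level they should act as tracers, and both randomized groups carry the same constructs.

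Munc18-1 should therefore diffuse faster during stimulation than during sham treatment. The groups should match at baseline. During the 30 s train, stimulated boutons should show a correlation curve shifted towards shorter lag times, with a shorter diffusion time and a higher apparent diffusion coefficient. In a two-component fit, this would appear as a larger fast fraction. Sham boutons should stay near baseline, and syntaxin1a should remain slow because it stays in the membrane.

The size of the shift depends on how much munc18-1 is freed, and it should fade as rebinding occurs after the train. Compare the change from baseline between groups, with boutons nested within coverslips and cultures.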